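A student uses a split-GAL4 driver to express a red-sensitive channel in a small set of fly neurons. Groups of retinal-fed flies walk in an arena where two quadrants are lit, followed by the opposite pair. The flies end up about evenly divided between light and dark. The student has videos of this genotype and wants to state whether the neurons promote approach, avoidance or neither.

**Question 1. Does the even distribution show that activation is neutral?**

No. The distribution reflects both activation and whatever the flies would do in red light anyway. Empty split-GAL4 flies carrying the effector can consistently favour lit quadrants. Suppose that baseline were +0.25 here. A score of zero would then represent an effect of −0.25, with avoidance concealed by attraction to the light. Swapping quadrants removes only positional bias, and further trials would just measure the same mixture more precisely. For now, the student can report only where the flies were.

**Question 2. What should the student run next?**

The student should cross a stock with both enhancerless hemidrivers, ideally at the driver's insertion sites, to the same effector stock. These controls should alternate with fresh experimental groups, with identical rearing, retinal and lighting. An empty conventional GAL4 is unsuitable because it may lack an attraction that the empty split has. Flies raised without retinal are a helpful extra but cannot replace the matched cross. Evidence for the attraction is sparse and its cause is unsettled, so the student must measure the local baseline and check it across days.

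**Question 3. How do the new recordings yield a conclusion?**

First, before seeing the data, choose the smallest effect that would matter. Compute PI = (lit count − dark count) / total count, and average the final five seconds of both light periods for each group. Then calculate ΔPI = experimental mean − control mean. Its standard error is √(s₁²/n₁ + s₂²/n₂), with s the standard deviation and n the number of independent groups for each genotype. Use this to build a Welch confidence interval.

An entirely negative interval supports relative avoidance, and an entirely positive one supports relative approach. An interval contained within the chosen margin supports no meaningful effect. A wide interval spanning zero leaves the question open.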